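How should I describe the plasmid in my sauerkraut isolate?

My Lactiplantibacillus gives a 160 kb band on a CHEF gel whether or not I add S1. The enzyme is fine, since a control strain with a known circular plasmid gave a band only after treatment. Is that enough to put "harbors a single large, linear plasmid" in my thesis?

Not yet. Your control shows that S1 works, but imagine that control's circle were 160 kb and inside your isolate. It would sit in the untreated well, then join the existing band after S1. You would see the same band pattern with two plasmids as with one.

To tell these apart, sequence the isolate and follow up every contig you cannot place, confirming candidate circles by outward PCR and junction sequencing. Then hybridize both lanes with a probe specific to each replicon. Do not trim off the wells before transfer. A hidden circle's signal shifts from the well to 160 kb after S1, while the visible plasmid's signal stays at 160 kb.

"Linear" needs its own evidence, because some circles band without S1, and labs differ in what they see. Choose an enzyme with one site far from the supposed ends. Two shorter pieces indicate a linear plasmid, although your probe may detect just one. One full-length piece indicates a circle.

Meanwhile, write "at least one plasmid of approximately 160 kb, possibly linear; a co-migrating plasmid cannot be excluded."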